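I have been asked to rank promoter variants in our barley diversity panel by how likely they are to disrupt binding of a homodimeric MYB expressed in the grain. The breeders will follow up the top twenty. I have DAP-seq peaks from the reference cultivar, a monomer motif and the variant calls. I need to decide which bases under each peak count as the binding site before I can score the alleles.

Paired consensus matches could misdirect my ranking. In tight dimers, one half may prefer different bases, so variants in the commonest dimeric site could look harmless. I'll first derive unconstrained, full-site matrices from long-insert SELEX on the intact protein. I'll keep an altered matrix only if it is enriched over shuffled peaks and loses most matches when I change its odd half's informative bases. Precedent is limited, so this protein needs that check. Then I'll rank variants by the score difference between alleles, using both conventional and validated altered matrices.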